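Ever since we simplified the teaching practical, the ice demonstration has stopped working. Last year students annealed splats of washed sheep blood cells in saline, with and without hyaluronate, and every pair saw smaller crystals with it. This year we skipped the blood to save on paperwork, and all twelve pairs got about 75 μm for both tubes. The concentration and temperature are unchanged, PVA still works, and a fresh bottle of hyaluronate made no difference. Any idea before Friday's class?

Leaving out the blood is the likeliest cause. Hyaluronate can inhibit ice recrystallization when red cells are present while doing little in saline alone, so both years' results make sense. The working PVA, fresh bottle and agreement among twelve pairs all suggest that your reagents and technique are fine.

Why the cells matter is uncertain. Their negative charge may push the negatively charged hyaluronate toward the ice, where it could slow water movement between crystals. It could also be acting with protein released by cells that burst on freezing.

Before Friday, try four tubes: saline, hyaluronate, cells, and cells plus hyaluronate. Wash the cells about three times in saline, until the supernatant is clear, and use last year's cell density and annealing conditions. If the density wasn't recorded, start at about 8% hematocrit in both cell tubes. Run three splats per tube. Smaller crystals only in the mixture would confirm that you need both, and restoring the blood is then the fix. Ask your safety officer today whether last year's assessment can be renewed, and check delivery times. If the mixture also fails, compare the hyaluronate's molecular weight with last year's, since both recent bottles could be a different grade.

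If blood isn't possible in time, use saline versus PVA at the concentration that already works for you. Around 1 mg/mL, annealed for 30 minutes at −8 °C, is typical. Make it the day before, as it needs heating to dissolve, and keep the salt in every tube because pure water gives false positives. Washed baker's yeast might eventually replace the blood with less paperwork, but it may not behave like red cells, so pilot it before giving it to a class.

I'd keep hyaluronate alone as a third tube either way. Have students predict the result, and they'll discover that making a solution viscous isn't enough to stop ice recrystallizing. Last year's images, if you have them, would then make a good discussion of why a negative result in saline doesn't rule out activity with cells.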